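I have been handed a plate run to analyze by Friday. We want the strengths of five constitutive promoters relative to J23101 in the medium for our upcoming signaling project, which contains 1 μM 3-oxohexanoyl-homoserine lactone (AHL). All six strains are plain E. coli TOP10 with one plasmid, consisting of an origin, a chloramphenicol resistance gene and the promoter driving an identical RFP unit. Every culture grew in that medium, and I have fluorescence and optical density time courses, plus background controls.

My first question is whether a standard grown in AHL can serve as the denominator. The case to worry about is J23101 in a cell that also makes LuxR, because the pair can repress it and inflate every ratio. There I would need a reference lacking one of the two.

These plasmids hold only an origin, a marker and the reporter unit, and TOP10 has no luxR of its own. The repression requires LuxR, so AHL alone gives me no reason to reject this reference. Growing everything in the same medium was the right design, and I can use the plate as it stands.

I will subtract the backgrounds from fluorescence F and optical density OD, find each culture's exponential phase, and average S = (dF/dt)/OD over that interval. Then I will divide each promoter's S by the S of the J23101 culture grown alongside it to obtain Relative Promoter Units. Friday's table will list the five values and note that the reference had 1 μM AHL and no LuxR.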